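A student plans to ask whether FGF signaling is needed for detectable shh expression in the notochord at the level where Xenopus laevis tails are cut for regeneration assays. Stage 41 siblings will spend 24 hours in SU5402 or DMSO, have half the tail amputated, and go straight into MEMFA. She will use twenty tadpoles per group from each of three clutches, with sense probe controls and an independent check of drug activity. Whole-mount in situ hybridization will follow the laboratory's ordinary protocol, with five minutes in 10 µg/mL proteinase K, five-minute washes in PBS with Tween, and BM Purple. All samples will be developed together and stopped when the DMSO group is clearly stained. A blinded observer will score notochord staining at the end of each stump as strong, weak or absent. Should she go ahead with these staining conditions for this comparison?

By stage 41 the notochord is wrapped in a tough extracellular sheath, and five minutes in proteinase K may do little to open it. In an intact tail, probe and antibody could fail to get in, leaving a notochord that looks blank although it contains shh RNA. It is tempting to conclude that the digestion should be much longer.

But consider where she will look. Amputation cuts across the sheath, and the tadpoles are fixed immediately, before wound epidermis can cover the opening. The cells she scores therefore sit at an exposed surface in both groups. Longer digestion might improve staining farther up the stump, which she is not scoring, while eroding the cut end, which she is. Beyond a modest amount, more protease would probably cost her signal. Immediate fixation also leaves essentially no time for wounding to induce transcription, so the stain should reflect what was present at that level before the cut.

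The same opening helps with the short washes. Reagents trapped inside a sheath can produce false staining, but they should leave an exposed end fairly readily. If they do not, the sense controls should show it.

Next, think about time in BM Purple. Color does not build in proportion to RNA indefinitely, so prolonged development lets weak samples catch up with strong ones, while stopping too soon leaves everything blank. Developing the groups together until the DMSO tails are clearly stained is a sensible guard against both. It would not support a claim about fold change, but she is asking whether expression remains detectable, and her three categories suit that question. An absent score will mean below detection under conditions that readily reveal normal expression.

Finally, unchanged staining could mislead if the SU5402 were inactive, but she checks its activity independently. Siblings from three clutches and blinded scoring make an unusual clutch or a hopeful observer an unlikely explanation for any difference.

I am fairly confident that the ordinary protocol suits this comparison, because the cut exposes exactly the tissue she needs to see. She should go ahead as planned.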